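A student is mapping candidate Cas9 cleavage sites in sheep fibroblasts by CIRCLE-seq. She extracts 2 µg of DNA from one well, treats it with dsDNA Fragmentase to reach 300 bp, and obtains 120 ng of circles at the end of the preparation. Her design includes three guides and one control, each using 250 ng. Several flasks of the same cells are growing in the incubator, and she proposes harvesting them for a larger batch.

Question 1. When should a shortage of circles prompt a change in fragmentation?

A change is worth trying when DNA is scarce and sonication recovers too little of it. Enzymatic fragmentation can then raise recovery from around 1% or much less to several percent, although the evidence is thin and a pilot is needed. One untested explanation is that sonication damages ends, both of which must accept an adapter.

Question 2. Could that account for this student's shortage?

It could not, because her DNA was never sonicated. Fragmentase is an enzyme mixture, and her recovery is 120 ng divided by 2,000 ng, or 6%. The preparation is working well, and one well of cells was just too small a source.

Question 3. What should she do next?

She should harvest the flasks as proposed. Required input equals 250 ng times four reactions divided by 0.06, or about 17 µg. Processing 20 µg in EDTA-free buffer allows some margin. She should scale up her existing procedure, recheck fragment size, and keep circularization at 5 ng/µL.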